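Why would a plentiful reagent leave its job unfinished? In sugar analysis, an hour in strong sulfuric acid leaves some coarse cellulose powders partly undissolved, probably because acid seeps slowly through their packing. Glucose reads low, and milling with longer swelling recovers more.

Likewise, a chemical aimed at the inner face of a cell's transporter can seem a weak inhibitor because little of it crosses the membrane. With enough detergent to let it through, inhibition becomes complete. Both shortfalls point to delivery.

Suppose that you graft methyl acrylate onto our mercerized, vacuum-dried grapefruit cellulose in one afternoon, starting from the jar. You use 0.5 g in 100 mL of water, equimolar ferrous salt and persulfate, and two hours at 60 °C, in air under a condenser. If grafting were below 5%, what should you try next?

The initiator and monomer, like the acid and the inhibitor, have to get in. Drying has probably shut the pores leading to the grafting sites, so the yield would understate what the fiber can do and send you adjusting sound chemistry.

Reswell the fiber before blaming air or radical scavenging. Plain water suffices, without milling or detergent, and can lift grafting above 80%. Excluding oxygen brings no benefit in this apparatus, and equimolar iron works well.

1. Stir a fresh 0.5 g slowly in 100 mL of water for 24 hours at room temperature.
2. Graft in that water, beside an unsoaked control.
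3. Extract both with acetone for 72 hours, dry and weigh.
4. If both remain low, check temperature, persulfate and reaction time before trying nitrogen.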